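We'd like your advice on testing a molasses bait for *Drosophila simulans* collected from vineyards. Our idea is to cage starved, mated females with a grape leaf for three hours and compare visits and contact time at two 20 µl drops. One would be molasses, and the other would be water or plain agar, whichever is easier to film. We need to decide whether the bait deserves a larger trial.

Use both controls, because that choice could affect your answer. On strawberry leaflets, starved females of one laboratory strain of *D. suzukii* make at least five times as many visits to agar as to water, and accumulate more than ten times the contact. Some real foods fail to pull clearly ahead of agar, even while averaging about twice the contact time. The reason for agar's appeal is unknown, and your species may behave differently.

Prepare agar at about 12%, since that is the strength at which the behavior is known. Leave some drops in an empty cage for three hours to verify that they keep their shape.

The core of the plan is three sets of about eight cages. Give the first molasses and an equal volume of agar, the second molasses and water, and the third agar and water. Replenish the water regularly, as it can be gone within 60–90 minutes. A clear difference in the third set shows that the controls aren't interchangeable for your flies.

Also pair agar with a food that you already know they favor strongly. Detecting that preference shows that the setup catches large effects, although it could still miss subtle ones.

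Analyze each set separately. Attention to agar changes with the drop next to it, so the third set gives you no background value to deduct. If molasses doesn't clearly beat agar, avoid calling the two equal.

Is this certain to reveal the bait's true worth? No. Pairing bait with agar is practicable, but which control gives the truer answer remains unresolved, and replenishing the water may not close the gap. The design lets you see whether your conclusion depends on the control.

If agar and water come out alike, base the trial decision on replenished water. If agar wins and changes the verdict on molasses, report both outcomes and, before scaling up, try an inert bead to see whether a mere object gets the same attention.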